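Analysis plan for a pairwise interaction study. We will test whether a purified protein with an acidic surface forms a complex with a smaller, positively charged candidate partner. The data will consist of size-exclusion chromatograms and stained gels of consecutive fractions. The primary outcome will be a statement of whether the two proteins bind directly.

Mixtures and individual proteins will be dialyzed and run at both 5 mM NaCl and standard salt, provided they stay soluble. Moderate reductions can miss charge-driven binding: the adenovirus C5 hexon complex with human lactoferrin holds at 5 mM and largely dissociates at 10 mM. Other pairs' limits are unestablished.

Only co-elution on gels will count, because resin adsorption can erase a free partner's peak. Co-elution confined to low salt will require column-free confirmation and will not establish physiological relevance. If neither condition shows co-elution, we will test in solution before declaring a negative.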